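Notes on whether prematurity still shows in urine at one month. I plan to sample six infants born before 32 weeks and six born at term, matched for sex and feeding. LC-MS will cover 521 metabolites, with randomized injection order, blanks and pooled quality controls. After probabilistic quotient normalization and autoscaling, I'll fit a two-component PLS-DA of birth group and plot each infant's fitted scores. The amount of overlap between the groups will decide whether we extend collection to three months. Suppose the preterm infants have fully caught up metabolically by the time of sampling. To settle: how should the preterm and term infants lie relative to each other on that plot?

PLS-DA is given the group labels and builds its components from whichever weighted combinations of metabolites best track them. Twelve centred samples span only eleven dimensions, and 521 variables offer ample freedom to fit any division of those infants. By chance alone, roughly 26 metabolites will differ at p < 0.05, and hundreds more will lean one way or the other. The model aligns all these accidental differences so that they add up along the first component.

So even with complete catch-up, the preterm and term infants should form two separate clusters, probably with no overlap. Shuffled labels would give much the same picture. Matching, randomized injections and quality controls protect against bias and drift, but they do not prevent this overfitting.

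Overlap in fitted scores therefore cannot decide the extension, because it would send us on to three months whether or not a difference remained. Instead, I'll calculate cross-validated Q², holding out one matched pair at a time and repeating scaling and fitting within each fold. I'll compare it with the values from all 64 within-pair label assignments, and inspect an unsupervised PCA alongside. With full catch-up, the groups should intermingle on PCA, held-out classification should be around chance, and Q² should be unremarkable among the permutations, typically near or below zero.

Six infants per group can reveal only large differences, so a negative result would not by itself establish catch-up.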